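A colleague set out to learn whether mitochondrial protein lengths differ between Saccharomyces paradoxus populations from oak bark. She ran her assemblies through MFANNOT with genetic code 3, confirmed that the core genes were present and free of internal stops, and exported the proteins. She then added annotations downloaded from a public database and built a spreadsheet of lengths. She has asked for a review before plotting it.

The lengths should not be plotted yet, because they depend on start positions that this run cannot be trusted to find. With code 3 selected, MFANNOT treats AUA as a possible initiator, without evidence that these genes use it. A chance AUA in the AT-rich leader can therefore lengthen a protein while leaving its reading frame intact, and variation in leaders can masquerade as variation in proteins.

She should regenerate all coordinates with `-g 4`. The two codes share their stop codons, so no premature stops will result. Next she should extract and join each gene's exons, translate them under code 3, and record that code in the exported files. MFANNOT's code 4 proteins must be discarded, since they carry leucine for threonine at CUN and isoleucine for methionine at AUA. The downloaded annotations need equivalent curation.

False extensions probably span a few to a few dozen residues, though that is only an estimate from base composition. Comparing her old and new starts will show their actual size, and alignment with curated homologs will test the new AUG starts.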